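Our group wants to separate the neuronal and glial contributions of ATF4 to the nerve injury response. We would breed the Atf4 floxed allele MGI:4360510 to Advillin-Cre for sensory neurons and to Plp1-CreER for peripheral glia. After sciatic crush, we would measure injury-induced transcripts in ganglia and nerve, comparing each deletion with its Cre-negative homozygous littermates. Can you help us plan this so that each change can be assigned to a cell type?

Assigning effects to a cell type requires ATF4 to be normal wherever Cre is inactive, and you cannot assume that with this allele. At least one colony's homozygotes show no detectable induction in injured dorsal root ganglia without Cre. Their reported small eyes, low weight and poor survival suggest a wider defect, so treat both neurons and glia as deficient by default. Both crosses could show no effect even if ATF4 matters in both cell types.

Before breeding either, collect ganglia and nerve from about three Cre-negative homozygotes and three true wild-type littermates, with and without crush. Start at 24 hours, and blot each tissue for ATF4 and for p-c-Jun as an injury marker. Each tissue needs a clear wild-type ATF4 band to be informative, so the nerve may need another time point.

If homozygotes match wild types in both tissues, confirm loss in the intended cells with each driver and continue. If they fall short in either, retain wild-type controls and build the comparison on a validated allele or cell-targeted knockdown.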